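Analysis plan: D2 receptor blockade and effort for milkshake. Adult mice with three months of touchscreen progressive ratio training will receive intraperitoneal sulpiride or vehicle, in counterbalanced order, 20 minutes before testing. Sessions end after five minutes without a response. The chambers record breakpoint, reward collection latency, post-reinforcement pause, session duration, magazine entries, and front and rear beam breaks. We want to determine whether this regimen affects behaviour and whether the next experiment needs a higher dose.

These records arise from two kinds of behaviour. Breakpoint and task latencies come from rehearsed, cued actions, whereas beam breaks also capture spontaneous movement. Marginal dopamine blockade can reduce that movement while sparing the task. Reward collection is itself trained, so normal collection latency will not count as proof of normal movement.

1. We will predict the measures separately. Sulpiride enters the brain poorly, so at this short delay activity may fall while breakpoint, latency and pause hold.

2. Because mice quit at different times, we will divide front, rear and magazine counts by session minutes, keeping each zone separate.

3. We will compare every measure with vehicle within animals, analysing activity whatever breakpoint shows.

4. If activity falls and breakpoint holds, we will report the regimen as active and pilot a longer delay, such as 40 minutes, before raising the dose. This is the main decision, since breakpoint alone would lead us to escalate a dose that already suppresses movement.

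5. If breakpoint changes, we will examine where activity changed. A change confined to the front, near the screen, will suggest altered task engagement. A fall at the front, rear and magazine will suggest general motor suppression and prevent us from attributing the effect to motivation alone.

6. We will check our interpretation with raclopride, a second D2 antagonist. It will have its own vehicle sessions, because baseline breakpoints can shift between experiments by as much as a drug effect. We will not borrow expected effect sizes from lever tasks, where suppression is often larger.

The evidence for this order of sensitivity is limited, and protection by training is a plausible but untested explanation. We will therefore recheck the order whenever dose, delay, training, response effort or drug class changes. Reduced activity alone will not be taken to establish action in the brain.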